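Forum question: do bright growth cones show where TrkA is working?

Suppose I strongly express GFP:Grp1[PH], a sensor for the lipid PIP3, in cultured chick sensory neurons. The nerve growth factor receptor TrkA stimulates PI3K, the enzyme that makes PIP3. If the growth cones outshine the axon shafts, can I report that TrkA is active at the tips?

Best answer: Not yet. In early Drosophila embryos, this sensor, strongly expressed, stays enriched at both poles without Torso, a receptor that stimulates PIP3 production there. If neurons behave similarly, you would credit TrkA with brightness that doesn't need it.

Image untreated and TrkA-blocked neurons at identical settings. If tip enrichment vanishes, keep your readout. If it remains, confirm the block, add a membrane marker and inhibit PI3K. A falling sensor-to-marker ratio suggests real PIP3, while matching marker enrichment calls for normalizing to the marker. Attribute to TrkA only what blocking it removes.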